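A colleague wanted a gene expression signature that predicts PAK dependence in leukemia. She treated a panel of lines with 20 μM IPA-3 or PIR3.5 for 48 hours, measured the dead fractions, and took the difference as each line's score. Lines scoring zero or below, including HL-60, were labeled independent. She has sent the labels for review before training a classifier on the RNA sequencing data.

These labels could teach the classifier PIR3.5 sensitivity. That compound can be far deadlier than IPA-3 in particular lines, including HL-60, producing negative scores regardless of PAK dependence. Compare both compounds with vehicle at 5, 10 and 20 μM in every line, keeping density and duration fixed. Wherever PIR3.5 kills substantially, report it, discard the subtraction and relabel the line as unresolved. Before training, confirm labels with an unrelated inhibitor or depletion that comparably lowers phospho-PAK, because a failed control cannot reveal why IPA-3 kills.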